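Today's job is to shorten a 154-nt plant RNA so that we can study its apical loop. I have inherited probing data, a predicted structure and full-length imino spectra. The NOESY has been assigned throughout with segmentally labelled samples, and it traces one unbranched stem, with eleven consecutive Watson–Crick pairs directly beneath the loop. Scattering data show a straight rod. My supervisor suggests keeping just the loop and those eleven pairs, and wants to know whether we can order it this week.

The main thing is to cut both strands at the same experimentally assigned base pair, so that every retained stem residue keeps its partner. The bottom of the eleven-pair helix allows exactly that.

I would be wary if this were a multidomain RNA with unassigned peaks. Predicted helices can be wrong, leftover strands can pair in new ways, and a single end residue may support a distant part of the fold. Such RNAs can misfold at one length and recover at a shorter one, which justifies screening in tens of nucleotides and then in ones.

Our pairing, however, comes from a complete assignment, and the molecule is one straight stem. There is no second domain for the loop to dock against, and this cut leaves no orphaned strand. A large truncation screen would have nothing to resolve.

I will order the hairpin as suggested. When it arrives, I will overlay its imino spectrum on the parent's in the same buffer, expecting some shifting or fraying at the newly exposed end, and make the usual check for dimers.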